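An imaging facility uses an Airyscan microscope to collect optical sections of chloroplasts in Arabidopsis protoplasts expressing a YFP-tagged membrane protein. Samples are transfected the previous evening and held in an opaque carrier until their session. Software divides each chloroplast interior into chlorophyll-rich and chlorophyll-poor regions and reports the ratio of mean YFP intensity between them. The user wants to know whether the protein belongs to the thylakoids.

Let S be the stromal pool and T the thylakoid pool. In a simple model without degradation, import supplies protein at rate i and delivery removes it at rate kS. Then dS/dt = i − kS and dT/dt = kS.

The intensity ratio rises with T/(S + T). For a true stromal resident, k is zero. But darkness can also bring k close to zero for a thylakoid protein while import continues. Both then give the same image, whatever the resolution.

To separate them, change the incubation. Hold half the transfected cells under growth lights and half in the carrier, in W5 at 22 °C for 12 hours, scheduled within the donors' day. Measure about 16 cells from each, using an inner envelope marker to identify the rim and a soluble stromal marker as the baseline in both conditions.

If light raises only the fusion's ratio, assign thylakoid association from the lit sample. If nothing changes, either sample serves. Light dependence is documented too narrowly to assume for a new protein, and insertion still needs biochemical proof.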